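Restoring a missing sugar on HIV's envelope protein is meant to identify antibodies that recognise the bare patch, since these should stop working. However, the mutation also blocks antibodies to a neighbouring site, and the patch is credited with both responses. Any test by removal overcounts when it removes more than its target.

Worked case.

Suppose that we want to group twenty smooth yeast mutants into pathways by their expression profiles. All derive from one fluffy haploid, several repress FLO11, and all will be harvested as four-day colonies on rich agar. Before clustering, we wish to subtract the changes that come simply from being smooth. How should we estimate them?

This requires a reference that has lost one property, and whatever else it loses will enter the estimate too. Here colony structure corresponds to the bare patch, and the obvious tool, deleting the adhesin gene FLO11, to the added sugar. The neighbouring casualty is probably feedback signalling, because the deletion alters many genes, including FLO11's own regulators. Subtracting that profile would erase the very responses that could group the FLO11-repressing mutants together.

Smoothness itself can change expression very little, and is better estimated with a mutant that largely preserves FLO11 expression. Build two independent cis3Δ isolates and verify both their smoothness and their FLO11 levels, trying other structural genes if they stay fluffy. Among equally smooth references, choose the one with the smallest response, and subtract only changes that recur across the smooth strains.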